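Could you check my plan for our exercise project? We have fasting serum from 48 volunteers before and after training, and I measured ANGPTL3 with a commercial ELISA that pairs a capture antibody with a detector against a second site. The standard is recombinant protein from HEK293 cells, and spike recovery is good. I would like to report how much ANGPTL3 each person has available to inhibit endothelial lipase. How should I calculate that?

Most people would convert the ELISA readings to molarity, but expect that to overstate the inhibitory pool more than twofold. Your standard is mostly active trimer, whereas serum ANGPTL3 appears to be mostly inactive full-length monomer, and your kit counts both. Remeasure using one N-terminal monoclonal for both capture and detection, which leaves a captured monomer no site for the detector. Calibrate with verified trimer. Evidence for monomer predominance is limited, so assay size-fractionated serum: added wild-type trimer should raise the early peak, while monomeric L124A should barely change the trimer signal.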